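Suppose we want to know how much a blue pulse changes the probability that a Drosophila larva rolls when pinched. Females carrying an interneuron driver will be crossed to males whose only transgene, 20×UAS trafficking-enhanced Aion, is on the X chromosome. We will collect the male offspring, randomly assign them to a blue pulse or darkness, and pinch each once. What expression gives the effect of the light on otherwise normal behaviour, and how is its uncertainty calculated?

Let p be the normal rolling probability, d any loss caused by Aion before activation, and e the further loss caused by the blue pulse. Dark larvae then roll with probability p − d, and illuminated larvae with probability p − d − e. Subtraction gives e, but this describes an otherwise normal animal only when d is zero.

The term d matters in larvae expressing enhanced Aion from 20×UAS, whose nociceptive behaviour is impaired before activation, as judged from one assay in a single pair of interneurons.

Here, however, the transgene is on the father's X chromosome. Sons receive his Y and their mother's X, so the larvae being tested do not inherit Aion. Dark conductance, stress from the fusion protein and opening by stray light all require that protein. Thus d is zero, and e is the effect of the light itself.

With observed rolling fractions f₀ among n₀ dark larvae and f₁ among n₁ illuminated larvae, the estimate is f₀ − f₁. Its standard error is √[f₀(1 − f₀)/n₀ + f₁(1 − f₁)/n₁]. Run the two groups as planned and report that difference with its standard error.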